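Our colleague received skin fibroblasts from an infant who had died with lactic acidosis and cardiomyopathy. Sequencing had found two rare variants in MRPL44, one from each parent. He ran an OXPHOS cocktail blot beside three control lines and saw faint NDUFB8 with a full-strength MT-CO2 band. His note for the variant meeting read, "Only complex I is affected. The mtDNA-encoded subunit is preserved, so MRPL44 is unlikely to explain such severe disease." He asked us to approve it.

Neither conclusion follows from this blot. MT-CO2 can stay normal in fibroblasts with a fatal mitoribosomal defect even when complex IV is deficient. Since it is the cocktail's only complex IV marker, a combined deficiency can pass for an isolated one. He should record complex IV as undetermined and withdraw the argument against MRPL44. Of the following steps, the first two matter most.

1. Measure respiratory chain enzyme activities, including complex IV.
2. Blot nuclear-encoded COX4. At about 17 kDa it lies near NDUFB8, so use a second membrane, or a different host species and fluorescence channel. Never normalize loading to it.
3. If possible, obtain whole-cell proteomics with several controls. Plot log2(patient/control mean) for each subunit, grouped by complex and by large and small mitoribosomal subunit. Look for whole groups shifting, including mild complex III loss. Complex II should hold steady, while both ribosomal subunits may drop.
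4. Report complex IV as deficient if activity is below the laboratory's reference range. Report reduced abundance if COX4, MT-CO2 or the subunit group is reproducibly below the control range. Reserve "unaffected in these cells" for normal activity together with several normal subunits.
5. Transduce patient and control cells with wild-type MRPL44 cDNA or a control vector, and calculate patient/control ratios within each vector. Deficits caused by the gene should improve only with the cDNA. Include uncoupled respiration, since maximal respiration and spare capacity may recover more clearly than basal respiration.

Any statement about translation itself needs pulse labeling. Residual synthesis might be enough to maintain a long-lived protein such as MT-CO2, but that explanation is untested.

These cautions rest on very few patients. MT-CO2 does fall in some mitoribosomal disorders, and COX4 is not proven to be always more sensitive, so he should read both alongside activity. The infant's heart may also have been more affected than the fibroblasts.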